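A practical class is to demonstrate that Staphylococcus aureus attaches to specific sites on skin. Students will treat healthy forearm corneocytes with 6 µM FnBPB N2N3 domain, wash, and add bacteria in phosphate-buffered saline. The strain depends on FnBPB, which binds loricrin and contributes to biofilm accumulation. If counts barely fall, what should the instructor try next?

Notice that the blocker comes from a protein that also holds cells together. A molecule that binds its own kind can offer a new foothold for each one it covers. Here, the domain may occupy loricrin while catching FnBPB on the bacteria, and the class would wrongly decide that the covered sites don't matter.

Although that explanation is unproven, FnBPB's own domain can leave adherence unchanged and produce clumps, even without added zinc. The instructor should therefore block with the corresponding domain of ClfB, which also binds loricrin. Divide each donor's sample among buffer and the ClfB, FnBPB and nonbinding ClfA domains, each at 6 µM for 40 minutes at room temperature. Wash, and add bacteria for one hour at 37 °C. Have students record both total bacteria and the fraction in clumps, expecting fewer bacteria with ClfB but not with ClfA.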